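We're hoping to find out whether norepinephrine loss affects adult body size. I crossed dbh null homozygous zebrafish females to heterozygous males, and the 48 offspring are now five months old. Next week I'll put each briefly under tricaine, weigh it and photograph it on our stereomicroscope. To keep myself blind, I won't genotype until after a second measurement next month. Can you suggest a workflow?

Run both sessions, and the eventual fin clip, at 0.08 mg/ml tricaine for every animal. Your cross should give about 24 homozygotes, and these adults often die after the normal 0.16 mg/ml, whereas they survive the half dose. They meet the drug whether or not you cut them, so a routine bath could remove much of your mutant group before its second measurement.

1. Combine 6 ml of buffered 4 mg/ml stock with 294 ml of system water.
2. Ready the balance and camera first, because this dose is not established for long procedures.
3. Take one fish at a time, waiting until it is unresponsive but breathing steadily. Do not add stock to hurry things. Ask your veterinarian about any that stay awake.
4. Measure quickly and transfer to fresh water, flushing the gills if breathing weakens.
5. Look in later that day and again next morning.

No dose-response curve supports this value, so log recovery times, genotype any dead fish and compare genotypes when you unblind. If you breed the mothers again, check them afterward, as homozygotes occasionally die around mating.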